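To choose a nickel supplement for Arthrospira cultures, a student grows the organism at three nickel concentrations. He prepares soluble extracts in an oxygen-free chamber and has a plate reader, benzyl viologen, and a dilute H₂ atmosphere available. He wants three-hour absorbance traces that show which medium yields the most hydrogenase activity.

1. What should he do to the extracts before measuring them, and why?

He should desalt them anoxically, determine protein, and make each 0.5 mg/mL in buffer with 2.5 mM fresh reduced glutathione. The chamber alone may not preserve activity. Without these steps, dye reduction can peak at around half the rate and cease long before his three hours are up.

2. Would extra glutathione, or another thiol, work better?

Probably not. Raising it to 10 mM lengthens the lag and slightly slows extracts that have never seen air, so that dose is for accidental exposure. Cysteine at 2.5 mM or dithiothreitol at 1.25 mM is a reasonable substitute. Old glutathione stocks are unsuitable because they oxidize and become inhibitory.

3. How can he tell whether the treatment suits Arthrospira?

Transfer between species is uncertain, so he should divide one extract among no treatment, desalting, and desalting followed by thiol. He should compare both the steepest slopes and those after two hours, and verify that neither thiol alone nor extract lacking hydrogenase colors the dye.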